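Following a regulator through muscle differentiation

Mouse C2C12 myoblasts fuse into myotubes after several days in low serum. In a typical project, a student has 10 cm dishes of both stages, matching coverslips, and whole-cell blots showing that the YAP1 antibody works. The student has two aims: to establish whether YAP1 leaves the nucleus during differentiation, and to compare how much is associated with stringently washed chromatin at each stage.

For the first aim, use ordinary nuclear and cytoplasmic fractionation, checked by immunofluorescence. This can recover nuclear YAP1 and follow its movement.

The second aim needs more protection, since harsh washes can strip YAP1 while leaving histones behind. Crosslink before lysis with DSP, a cell-permeable reagent cleaved by reduction. Do likewise if visibly nuclear YAP1 blots as soluble. Volumes are per dish, and reducing agents must wait until the end.

1. Rinse off the medium, whose amines consume DSP. Incubate for 30 minutes at room temperature in 6 mL PBS with 1 mM DSP, freshly diluted from DMSO.
2. Add 180 µL of 1 M Tris pH 8.0 for 15 minutes, then rinse three times with PBS.
3. Lyse in 400 µL of 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate, 0.1% SDS and 6 M guanidine hydrochloride, supplemented with protease inhibitors and RNase. Most background protein dissolves, while crosslinked YAP1 remains with chromatin.
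4. Centrifuge at 15,000 × g for 10 minutes at 4°C.
5. Give the pellet five 400 µL PBS rinses, because residual guanidine precipitates SDS. Resuspend in PBS and collect at 10,000 × g for 2 minutes.
6. Sonicate briefly in LDS sample buffer containing DTT, heat at 70°C for 10 minutes, and blot equal cell equivalents.

An insoluble protein is not necessarily chromatin-bound. For greater specificity, sonicate an unreduced, washed pellet in 100 µL guanidine-free lysis buffer. Digest with micrococcal nuclease and 2 mM CaCl₂ for 30 minutes at 37°C, titrating by DNA release on a gel. Spin at 20,000 × g for 30 minutes and blot both fractions. Expect roughly half the YAP1 in solution, with H3 still pelleted.

Support comes mainly from qualitative blots of human cells, and laboratories' results vary. In mouse muscle cultures, verify actin depletion, measure washout with a DSP-free dish, and compare trends with the coverslips.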